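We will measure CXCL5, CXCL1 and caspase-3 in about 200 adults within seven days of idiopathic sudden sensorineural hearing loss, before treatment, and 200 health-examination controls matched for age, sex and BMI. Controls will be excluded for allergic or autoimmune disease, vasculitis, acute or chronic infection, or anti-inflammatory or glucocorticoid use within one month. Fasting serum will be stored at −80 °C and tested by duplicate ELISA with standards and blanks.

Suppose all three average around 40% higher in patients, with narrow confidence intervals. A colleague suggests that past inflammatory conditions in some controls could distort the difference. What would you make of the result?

I would accept that all three markers are higher, by about 40%, in untreated patients with recent sudden hearing loss than in comparable healthy adults. Past inflammation in some controls is very unlikely to change that conclusion.

To matter, an old illness would have to keep shifting serum levels in a sizeable share of the controls. These proteins turn over quickly, and their levels generally settle within days to weeks once inflammation resolves. The main conditions that would keep them raised, including chronic infection, allergy, autoimmunity and vasculitis, are already excluded, as is recent use of anti-inflammatory drugs that might lower them.

Any lingering elevation would also raise the control mean and narrow the gap. As a rough illustration, if one control in ten still ran 20% high, the control mean would rise by just 2%, making a true 43% difference appear as 40%.

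The control group is suitable as designed. Report each difference with its confidence interval as an association with the acute phase of the condition.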